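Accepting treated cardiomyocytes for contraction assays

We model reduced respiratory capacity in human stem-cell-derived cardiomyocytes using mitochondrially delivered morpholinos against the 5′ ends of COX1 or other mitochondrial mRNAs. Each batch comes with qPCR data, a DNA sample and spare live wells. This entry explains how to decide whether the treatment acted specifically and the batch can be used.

1. Label new mitochondrial proteins under emetine for every target. Transcripts respond differently, so steady RNA does not mean silencing failed.
2. Never reject a batch for low COX1 mRNA alone. Despite being non-cleaving, the blocker can cause a fast, steep loss in cultured human cells. Isolated mitochondria miss this response.
3. Compute 2^(−ΔΔCt) relative to mock wells, using a nuclear reference and several untargeted mitochondrial RNAs. Selective loss shows against both. Sample within 48 hours, before other transcripts dip.
4. Check mitochondrial DNA copy number to exclude template loss.
5. Include a morpholino binding around nucleotide 200. It should leave translation and RNA intact, which controls for binding.
6. During setup, measure synthesis and RNA under thiamphenicol, with and without blocker, because impaired translation is the suspected cause. Do not require a drop: ribosome inhibitors inexplicably give lower, higher or unchanged COX1 mRNA in different labs.
7. Accept batches with selectively blocked synthesis, stable DNA and stable untargeted RNAs. Given the mixed findings elsewhere, establish the usual RNA response in our cardiomyocytes yourself.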